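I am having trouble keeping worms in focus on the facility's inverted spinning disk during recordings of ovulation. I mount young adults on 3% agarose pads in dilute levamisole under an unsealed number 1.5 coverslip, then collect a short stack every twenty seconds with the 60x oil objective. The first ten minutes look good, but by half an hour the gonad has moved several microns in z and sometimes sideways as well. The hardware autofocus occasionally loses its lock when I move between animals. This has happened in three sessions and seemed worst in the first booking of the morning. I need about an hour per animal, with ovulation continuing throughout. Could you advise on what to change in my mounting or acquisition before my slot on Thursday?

Your pad is most likely drying and shrinking under the unsealed coverslip, which moves the worm both vertically and sideways. Thermal drift probably adds to it, given the worse morning sessions. For Thursday, I would make these changes:

- Seal the mount with VALAP or melted petroleum jelly. Use a fresh pad with a little buffer around it, and support the coverslip with tape spacers, since compression can stop ovulation.

- Ask the facility to switch on the microscope and any temperature control one to two hours early, aiming for 20 to 22°C. Keep the oil there too, and let the mount settle on the stage for ten minutes.

- Group two or three worms near the center and clamp the slide firmly. Use enough bubble-free oil and slow the stage, because long, fast moves can break the autofocus lock.

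- Add about 5 µm to each end of the stack, keeping laser power low. Autofocus follows the coverslip, so it cannot correct movement of the worm itself.

To separate the causes, image beads dried onto the coverslip beside a worm for twenty minutes with autofocus off. If beads and worm drift together, suspect temperature or the slide holder. If only the worm drifts steadily, suspect the pad, while jerky movement means incomplete paralysis.

For twitching, try 0.1% tricaine with 0.01% levamisole for 20 to 30 minutes before mounting. If anesthetic suppresses ovulation, an alternative is 0.1 µm polystyrene beads on a 5 to 10% agarose pad, using the softest pad that holds them. If the lock still fails, record one animal at a time.

Before your slot, leave a sealed trial mount on an ordinary microscope for an hour and check that ovulation continues, ideally about every 20 to 25 minutes per arm. Pick well-fed day 1 adults straight from food and make a fresh mount for each recording, since ovulation slows with time off food.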